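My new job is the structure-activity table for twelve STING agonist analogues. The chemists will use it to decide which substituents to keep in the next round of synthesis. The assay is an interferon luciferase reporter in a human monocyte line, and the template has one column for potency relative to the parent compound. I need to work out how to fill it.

An EC50 from an accumulating reporter belongs to its readout time, and two agonists' values can move by very different amounts. If that happens among my analogues, a substituent's apparent benefit would depend on when I read the plate.

I'll collect full curves at 8 and 24 hours in three separate experiments, then test whether the log of parent EC50 over analogue EC50 changes. Analogues whose ratios move get an onset comparison with the parent at matched effect. I'm splitting that column in two, one per time, before anyone chooses substituents.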